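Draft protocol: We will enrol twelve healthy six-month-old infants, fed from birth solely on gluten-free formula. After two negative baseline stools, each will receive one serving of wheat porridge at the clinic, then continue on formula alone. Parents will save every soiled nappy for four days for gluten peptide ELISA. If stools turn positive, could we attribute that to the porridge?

Comments: Crediting a signal to the latest input because blank samples preceded it can mislead when excretion is intermittent. In adults, peptides from grams of gluten can reappear after several negative days, even a week or more later, possibly through retention in the gut. They then pass for a fresh small dose.

That error requires earlier gluten, however, and these infants have had only gluten-free formula. There is nothing old to reappear, so positives can be attributed to the porridge. Proceed as drafted.

1. Confirm the two negative baselines and record the serving time.
2. Homogenise each stool and assay two aliquots.
3. Report the proportion of infants in whom the serving is detected, with the time to each first positive.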